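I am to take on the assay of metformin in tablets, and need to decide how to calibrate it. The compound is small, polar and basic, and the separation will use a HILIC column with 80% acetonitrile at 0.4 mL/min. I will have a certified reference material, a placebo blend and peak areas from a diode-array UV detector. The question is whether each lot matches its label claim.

A mass spectrometer monitoring one ion counts only the analyte that takes that ionic form. That is why acetonitrile-rich eluent can matter: with unheated positive electrospray, tranexamic acid appears mostly as an acetonitrile adduct, 41 units above [M+H]⁺, and the usual channel misses most of it. Whether other amines do the same isn't established, so for metformin by LC-MS I would scan a standard through the column first.

My areas, though, come from UV absorbance. The detector reads the compound in solution, and nothing is sprayed. Whichever ions electrospray might produce have no bearing on these numbers. I don't need a mass scan, an isotope-labeled standard or a slower flow.

I'll prepare reference solutions spanning the expected tablet extract concentration, and check linearity and injection repeatability. The placebo will show whether any excipient overlaps the peak, and spiked placebo will give recovery. Then I'll read the extracts from an ordinary external calibration line, correct for dilution, and report each lot as a percentage of label claim.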